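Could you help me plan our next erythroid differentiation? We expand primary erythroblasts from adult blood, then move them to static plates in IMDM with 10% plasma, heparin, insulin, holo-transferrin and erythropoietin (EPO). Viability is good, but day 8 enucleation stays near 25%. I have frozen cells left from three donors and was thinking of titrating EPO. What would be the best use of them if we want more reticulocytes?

Spend those vials on testing the basal medium. IMDM can hold back terminal differentiation even with 10% plasma, and an EPO titration would leave that constraint in every well. In human plasma-like medium (HPLM), you can reasonably expect half or more of the cells to enucleate by day 8, with higher cell numbers too.

1. Divide each donor's cells between IMDM and HPLM at equal density.
2. Give both arms 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. With serum, you can drop insulin and heparin.
3. Replace the medium on days 3 and 6.
4. On day 8, count viable cells, leaving out free nuclei smaller than about 7 µm. Measure the CD235a-positive, DRAQ5-negative fraction and check it on cytospins.
5. Multiply the count by that fraction and divide by the number seeded. Adopt whichever base gives more.

The evidence for HPLM comes from a single laboratory, which is why the paired design matters. Until you have the answer, describe your 25% as a day 8 value in IMDM, probably limited by that base.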